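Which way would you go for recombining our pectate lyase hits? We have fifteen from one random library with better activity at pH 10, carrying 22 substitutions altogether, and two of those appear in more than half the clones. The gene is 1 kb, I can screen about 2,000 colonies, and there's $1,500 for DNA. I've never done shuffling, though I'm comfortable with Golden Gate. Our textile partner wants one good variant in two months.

I'd build a combinatorial Golden Gate library, since learning shuffling could eat much of your two months. All 22 substitutions give about four million combinations, so narrow the list first.

Spend a week retesting the fifteen in triplicate, and make the two common substitutions singly and together. Fix them in the backbone only if they help, since a minor template variant or early PCR error can spread through a library before screening. Sequence about four unselected clones from that library too, and suspect background if either change appears there. Then choose eight or nine others from the strongest clones, favoring those with few mutations. That gives 256 to 512 combinations, which 1,500 colonies will cover well.

Split the gene into four or five segments with about two variable sites each, and order every version of each segment, including the parental one. Roughly twenty fragments should fit your budget, but get a quote. Assemble them in one pot at equal molarity and sequence ten clones to check the mix.

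Screen in weeks 4 and 5 with your best current hit on every plate, leaving time to retest twenty and purify three. Use your partner's temperature, surfactants and chelators, because pectate lyases generally need calcium and a winner in clean buffer can fail in their bath.

If the retest shows only three or four worthwhile changes, simply order those combinations as whole genes. Shuffling or StEP is better only if you can't rank the hits at all.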